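Enzyme digestion is used to detect a sulfated sugar polymer that diatoms release into their medium. If the medium is only concentrated and desalted, the test can be blank although the polymer is there. Other polymers retained with it possibly inhibit the enzymes.

Similarly, a protease cleaves a smaller fraction of plasma protein's bonds as more plasma is loaded. The protein appears to be inhibitory, yet dialysing away small solutes removes the trend. Both methods invite us to blame the material under study for the effects of its companions.

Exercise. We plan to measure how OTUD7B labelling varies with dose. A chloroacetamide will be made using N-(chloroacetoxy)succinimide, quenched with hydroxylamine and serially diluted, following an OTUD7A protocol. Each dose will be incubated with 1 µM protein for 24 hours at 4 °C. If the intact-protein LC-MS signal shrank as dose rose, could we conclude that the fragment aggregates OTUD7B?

Solution. Varying the dose of a crude mixture varies all its ingredients. Hydroxylamine rises with fragment as the solutes rise with plasma protein, and, as with the diatom polymer, poor detection need not mean absence. Blaming the fragment could therefore eliminate a sound compound.

The quench itself can cost OTUD7B its signal, by a mechanism not yet established, and OTUD7A's tolerance is no guide. Unlike the native contaminants above, it can be left out. First compare absolute protein signal in DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures across the dose range. If hydroxylamine reproduces the loss, repeat the series unquenched at doses where the blank remains mostly unmodified. Use reagent-only wells to track 76 Da background additions, reject the fragment if it labels repeatedly, and confirm the curve with purified compound.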